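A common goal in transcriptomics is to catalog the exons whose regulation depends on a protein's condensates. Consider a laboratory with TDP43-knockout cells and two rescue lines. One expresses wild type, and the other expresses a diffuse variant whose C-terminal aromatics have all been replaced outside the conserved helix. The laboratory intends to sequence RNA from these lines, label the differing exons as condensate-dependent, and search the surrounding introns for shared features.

The catalog can only be as specific as the mutant behind it. This variant lacks two tryptophans that flank the helix and support exon skipping, although condensation can proceed without them. Preserving the helix does not compensate. Any shared intronic features could therefore reflect tryptophan dependence.

Before sequencing, separate the aromatic types and use the smallest substitution that prevents condensation. For TDP43, change only the phenylalanines of the C-terminal disordered segments to serine, which largely preserves splicing. Build a tryptophan-only line as well. Verify condensation behavior at matched nuclear concentrations and with purified full-length protein, with and without RNA. Sequence stable lines at near-physiological expression, including disordered-domain and RNA-binding deletions for scale.

Exons rescued by the phenylalanine variant are unlikely to require visible condensates, even if the broad mutant fails on them. Exons disturbed in the condensing tryptophan variant suggest another mechanism. Those lost with the phenylalanine variant remain only candidates, since failure alone is ambiguous. Existing evidence covers few exons in one cell line, so validate candidates individually before searching for features.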